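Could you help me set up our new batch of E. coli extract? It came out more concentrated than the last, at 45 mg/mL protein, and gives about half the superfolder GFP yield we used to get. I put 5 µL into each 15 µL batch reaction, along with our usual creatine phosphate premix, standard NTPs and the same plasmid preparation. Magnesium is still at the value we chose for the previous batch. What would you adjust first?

Start with an ordinary magnesium titration. The words "more concentrated" made me check one thing: when extract protein in the final reaction is well above the usual 10–20 mg/mL, the NTP optimum rises, and two to three times the standard amount can recover much of the lost yield. Your final concentration is 45 × 5/15, or 15 mg/mL. That is a normal reaction, so keep your NTPs where they are. Raising them substantially could inhibit it.

Extract batches commonly differ in their magnesium optimum, partly through carryover from the preparation buffer. Test added magnesium in 2 mM steps, from about 6 mM below your current value to 6 mM above it, with everything else fixed. Run triplicates, include a control without DNA, and add a reaction with the old extract if any remains. Widen the range if the best result sits at an edge.

Next, titrate potassium at the best magnesium level and confirm the chosen combination on another day. If yield stays low while the old extract performs normally, review the lysis and handling of the new batch.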